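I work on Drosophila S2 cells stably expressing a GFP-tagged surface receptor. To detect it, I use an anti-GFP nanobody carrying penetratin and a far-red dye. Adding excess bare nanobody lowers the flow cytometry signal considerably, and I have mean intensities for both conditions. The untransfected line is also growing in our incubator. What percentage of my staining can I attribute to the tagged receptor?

Stain the untransfected cells too, both alone and with the same excess of bare nanobody, alongside your transfectants. Competition can reduce a penetratin conjugate's attachment even where no target exists, so your present decrease may overstate receptor staining and is no guaranteed minimum.

Using identical conditions and linear intensities, take the decrease in transfectants, subtract the decrease in untransfected cells, and divide by the transfectants' uncompeted signal above autofluorescence. Multiply by 100.

This estimate is unvalidated, and fly cells may behave differently. If the untransfected signal does not move, your original subtraction stands.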